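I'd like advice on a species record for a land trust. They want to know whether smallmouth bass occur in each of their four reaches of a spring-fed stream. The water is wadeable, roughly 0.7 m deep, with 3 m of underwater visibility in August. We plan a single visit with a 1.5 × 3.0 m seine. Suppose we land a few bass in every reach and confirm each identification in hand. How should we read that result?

Read it as confirmed presence in all four reaches.

Small seines cause trouble when an empty net is taken to mean an empty reach. In mostly clear, spring-influenced streams, snorkeling typically detects smallmouth bass two to three times as often, so netting alone leaves more occupied sites blank on the map. Had a reach produced no bass, I would send you back to snorkel it, since your visibility is well above the 1 m cutoff.

In the result you describe, however, every reach has produced an identified bass. There is no absence to question. However many fish escaped, the ones you held establish that the species was there, and seeing more underwater would add nothing to that record.

Write down the date, coordinates, gear and identifier for each reach, and photograph a fish before release. Keep the report to occurrence, since a few captures don't tell you how many bass live there. Then tell the trust that smallmouth bass are present in all four reaches, and close the survey without further visits.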